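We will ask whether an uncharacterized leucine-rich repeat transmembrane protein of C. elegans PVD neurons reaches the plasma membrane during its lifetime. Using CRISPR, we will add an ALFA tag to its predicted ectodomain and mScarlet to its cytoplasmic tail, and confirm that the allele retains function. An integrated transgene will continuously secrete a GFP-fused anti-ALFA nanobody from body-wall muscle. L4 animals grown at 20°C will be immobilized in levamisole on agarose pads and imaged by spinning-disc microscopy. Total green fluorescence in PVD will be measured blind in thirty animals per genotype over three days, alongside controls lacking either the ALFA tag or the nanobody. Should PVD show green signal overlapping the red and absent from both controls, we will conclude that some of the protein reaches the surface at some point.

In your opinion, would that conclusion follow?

Let's trace how green could get into PVD. The nanobody is made in muscle and released into extracellular fluid, and it cannot cross membranes. The ALFA tag should face the lumen of the secretory pathway until delivery exposes it outside the neuron. Because the two partners are made in different cells, their natural meeting place is the cell surface.

Could they meet inside instead? If PVD made the nanobody too, binding could occur in its endoplasmic reticulum, but we have an integrated, muscle-directed transgene and no particular reason to suspect neuronal expression. PVD could also swallow free nanobody and deliver it to tagged protein in endosomes. That is possible, but a thin neuron samples little fluid, so surface capture is a much more plausible source of clear labelling. Uptake unrelated to binding would appear in the untagged control.

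We might also worry that total fluorescence mixes surface protein with protein already internalized. That would matter if we wanted the amount on the surface now. Our claim is only that some gets there at some point, so nanobody carried inward after binding still counts. Continuous secretion actually helps by catching brief visits. Acid quenching of GFP or shedding of the ectodomain could weaken the signal, but those would chiefly complicate a negative result.

On the optical side, gut granules and nanobody-filled coelomocytes will be bright, but they are anatomically distinct from PVD and also appear in the relevant controls. Any green emission from mScarlet would show up in animals lacking the nanobody. Finally, tagging could alter trafficking, although endogenous expression and retained function make that unlikely, and brief levamisole exposure is unlikely to create a new delivery route.

We can go ahead as planned. If green overlaps red in PVD and is absent from both controls, we can be fairly confident that some of the protein reaches the surface during its lifetime, with only a small risk of a purely intracellular explanation.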